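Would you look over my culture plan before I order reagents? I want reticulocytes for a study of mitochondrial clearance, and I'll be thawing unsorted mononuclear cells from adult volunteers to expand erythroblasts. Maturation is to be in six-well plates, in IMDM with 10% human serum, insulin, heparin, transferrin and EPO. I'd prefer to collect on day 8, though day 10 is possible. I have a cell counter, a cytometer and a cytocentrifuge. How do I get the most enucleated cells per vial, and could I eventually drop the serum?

Put human plasma-like medium (HPLM) on your order and use it as the maturation base. With your cells, IMDM gives roughly a quarter enucleated on day 8, even with 10% serum. HPLM gives over half, and more cells as well. If you optimized only the additives, or wrote off vials as poor, you would miss this.

1. Split your first batch between HPLM and IMDM. Use your planned supplements in both, with the same density and feeding, so that only the base differs.
2. Alongside them, set up the simpler recipe for routine use, which is HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. You can omit insulin and heparin without losing yield. Cells will grow in 1% serum, but fewer enucleate.
3. Refresh on days 3 and 6, retaining serum and transferrin. As long as serum is present, EPO is required only for the first three days.
4. Sample on days 8 and 10. Count cells, leaving out extruded nuclei under 7 µm. Score CD235a-positive, DRAQ5-negative cells as enucleated, and confirm on cytospins.
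5. Multiply count by enucleated fraction for each well. Enucleation is still increasing on day 8, and it isn't known whether HPLM lifts the final level or simply reaches it earlier. If IMDM matches its yield on day 10, the benefit is speed. If both do badly, look into your cells and supplements.

You can drop serum in HPLM if you replace its cholesterol, without which viable counts fall within three days. Use 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol with 0.1 mg/mL methyl-β-cyclodextrin, and expect similar or slightly lower yields. Keep EPO in, because the three-day shortcut applies to medium containing serum.

Don't take enucleation as proof that mitochondrial clearance or other functions are normal. If HPLM yields more on your chosen day, confirm with other volunteers and make it your standard.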